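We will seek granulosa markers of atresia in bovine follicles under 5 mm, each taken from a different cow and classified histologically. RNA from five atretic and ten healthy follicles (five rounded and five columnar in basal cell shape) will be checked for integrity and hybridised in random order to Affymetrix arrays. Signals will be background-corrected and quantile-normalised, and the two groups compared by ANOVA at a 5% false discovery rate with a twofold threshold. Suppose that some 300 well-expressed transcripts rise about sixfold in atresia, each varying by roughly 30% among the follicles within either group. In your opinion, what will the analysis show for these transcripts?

I picture a granulosa cell in one of these follicles. If it is atretic, it has been changing its expression for hours or days before collection. It then loses its blood supply, cools and waits for dissection. Could that wait erase the state I want to measure? It may induce some stress transcripts, but healthy cells make the same journey, and ordinary prompt handling is unlikely to undo an established sixfold difference across hundreds of messages. Dying cells may also contain damaged RNA, but the integrity check addresses this, and well-expressed transcripts should stay comfortably above background.

Next I wonder whether a healthy cell from a rounded follicle is doing something different from one in a columnar follicle. If so, pooling them could inflate the variance of the reference group. For these transcripts, though, the 30% variation within the healthy group already includes any subtype difference, along with differences between cows. A sixfold rise is about 2.6 log2 units, and the scatter is roughly 0.4. With five follicles against ten, I get a standard error near 0.23 and a t statistic of roughly 11 on 13 degrees of freedom. The scatter would have to be about three times larger to put detection in doubt.

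Finally, I ask whether quantile normalisation could flatten the rise by forcing every array into the same distribution. That matters when a large share of the transcriptome moves one way. Three hundred transcripts among many thousands should suffer only slight compression, far from the threefold loss needed to reach the cutoff.

I expect all or nearly all of the 300 transcripts to be called upregulated in atresia, comfortably passing both the 5% false discovery rate and the twofold threshold. Their measured changes should be near sixfold, perhaps somewhat lower because arrays compress ratios, and the pooled healthy group will serve well as the reference.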